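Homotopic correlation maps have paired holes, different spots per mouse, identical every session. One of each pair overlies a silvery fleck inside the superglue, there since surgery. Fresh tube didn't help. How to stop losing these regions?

Those flecks are almost certainly trapped air or drying artifacts, which even fresh superglue can lock in as it sets. Each spoils the signal beneath it, and because homotopic correlation pairs mirror pixels, one fleck makes two holes.

On the next mouse, try UV-curing optical adhesive (NOA61), which lets you remove defects before curing. Remove all periosteum and dry the bone, using no glue base or chemical pretreatment. Once the head plate glue has set, put a little NOA61 in the center, lower a coverslip edge first and fill from the sides. Inspect under the microscope with angled light, and drag bubbles out with a needle. Shield the eyes and cure just until solid, about 2 to 5 minutes, since curing generates heat. Results vary between labs, so track obscured area in a few mice over your study's duration before switching everyone.

If you keep superglue, blot the bone without letting it turn chalky, seal it with a thin low-viscosity coat and add thin layers, inspecting each and letting it cure without accelerator. Don't shake the tube, discard the first drop and avoid dabbing.

In existing mice, focus through the fleck to judge its depth. Under anesthesia, carefully shave or drill the glue until the pocket opens, clear the dust and refill it, stopping short of bone. Try one first, since recovery of both holes confirms the cause.

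For recordings you already have, treat both spots as missing in that mouse's homotopic map and average over the remaining mice. The clear partner is still usable for other connections.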